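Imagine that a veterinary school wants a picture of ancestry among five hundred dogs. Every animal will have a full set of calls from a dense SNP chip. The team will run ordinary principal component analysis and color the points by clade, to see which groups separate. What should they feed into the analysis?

Give PCA the real allele counts, centered at each marker, after routine quality control and linkage pruning. You may remember that deliberately flipping alleles helps with dog clades. That applies when a small encoder learns by matching corrupted views of dense genotypes, where masking alone makes about four times as many held-out errors. Notice, however, that our team is using PCA. It finds directions of greatest variance directly, and there are no views to construct. So leave the genotypes unflipped, compute the leading components and plot the dogs.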